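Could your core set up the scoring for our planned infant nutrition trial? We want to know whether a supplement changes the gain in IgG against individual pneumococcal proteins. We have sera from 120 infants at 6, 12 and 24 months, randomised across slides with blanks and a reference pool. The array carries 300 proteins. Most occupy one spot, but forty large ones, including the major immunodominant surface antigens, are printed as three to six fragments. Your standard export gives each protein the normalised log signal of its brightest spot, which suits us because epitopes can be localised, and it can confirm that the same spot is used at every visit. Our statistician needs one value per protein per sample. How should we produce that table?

The export is convenient, so let's see what happens to one infant's antibodies on their way into it. Serum meets every fragment, each binds its own share of IgG, and normalisation puts the slides on a common scale. Slide effects could mimic a treatment difference, but randomisation and the reference pool deal with that. Then the export keeps one spot. If the winner changed between visits, we would be subtracting signals from different epitopes, but we can confirm that it doesn't.

Is a stable winner enough, though? At six months the brightest fragment reflects leftover maternal IgG or an early response. Over the next eighteen months, repeated colonisation can both strengthen that response and broaden it to other parts of the protein. Imagine four fragments with log2 signals of 12, 7, 7 and 7, which later read 12, 11, 11 and 11. The same spot wins both times and reports no gain, although three regions have risen sixteenfold. We would have selected on level when your question concerns change. The brightest spot is also nearest saturation, especially for immunodominant antigens. I don't know how often this will happen in your sera, but it risks hiding a supplement effect in the proteins you most care about.

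Would summing the raw signals help? Only partly, since the brightest fragment would still dominate. Picking the fragment with the largest gain would select noise. Averaging the logs gives a gain of three in my example, and always represents the average log fold change across regions. Its cost is dilution when only one fragment carries an epitope, which is your reason for liking the maximum. Leaving out fragments that never react recovers much of that loss.

I am fairly confident that the better table is the mean normalised log signal across a fixed set of fragments for each protein, with single-spot proteins unchanged. We would define that set blind to allocation, keeping fragments that exceed the blanks in a prespecified share of infants at any age, and apply it to every sample.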